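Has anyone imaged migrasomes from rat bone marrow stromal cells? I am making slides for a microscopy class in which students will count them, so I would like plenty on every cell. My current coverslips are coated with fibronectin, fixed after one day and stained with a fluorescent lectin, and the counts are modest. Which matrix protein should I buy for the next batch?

Try poly-L-lysine at 5 µg/cm² before buying another matrix protein. Human marrow stromal cells can make migrasomes without going anywhere, just by retracting their edges, so a good migration surface is not necessarily the richest source. With those cells, poly-L-lysine tends to outdo fibronectin, laminins and collagen IV, probably through better anchoring and retention. The evidence is limited and may not carry over to rats. Run it alongside an equal dose of fibronectin, fix at 24 hours, count around entire cells and compare medians across three independent batches.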